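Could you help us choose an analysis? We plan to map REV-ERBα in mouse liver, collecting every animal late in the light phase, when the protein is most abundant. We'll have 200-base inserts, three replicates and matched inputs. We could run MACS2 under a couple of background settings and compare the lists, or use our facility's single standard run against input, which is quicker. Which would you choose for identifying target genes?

With a clock protein the usual concern is timing, which your collection schedule already handles. What catches my eye is that the quicker route accepts one external estimate of noise unseen. Should such an estimate be too small, false detections arrive looking just like improved sensitivity.

Your external estimate is the input. It can increase MACS2 calls severalfold, probably by understating local ChIP background, and so pad your target list with doubtful genes. How often this happens isn't known.

I'd compare, because matched input is no guarantee of cleaner peaks. Make one run with it and one without, both at `--nomodel --extsize 200 -q 0.05`, and blacklist-filter both. Look separately at what the input adds: summits should stand clear of their flanks, and motifs should be commoner than in matched random regions. Use the input if those peaks pass, or if it chiefly removes artifacts. Otherwise take the no-control list, and strike out sites with a matching input pileup.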